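A plant biologist would naturally take a PCR product of the spliced length as proof of spliced RNA. With the bZIP60 transcript, however, a small peak of that length can arise from purely unspliced template, probably because a double hairpin interferes with copying.

A chemist might equally expect pure amino esters to give one coupled product. Prolonged heating with base can give a mixture of stereoisomers, probably because protons leave and return at the stereocentres. The chemistry differs, but both times a single form goes in and the procedure itself sends several out.

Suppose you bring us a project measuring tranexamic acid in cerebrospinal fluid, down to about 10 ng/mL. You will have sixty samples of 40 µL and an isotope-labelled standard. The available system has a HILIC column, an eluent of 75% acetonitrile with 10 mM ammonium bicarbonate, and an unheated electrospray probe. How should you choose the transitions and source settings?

Ionization is also a procedure from which several forms can emerge. Your pure drug, like the template or the esters, acquires a companion, in this case an acetonitrile adduct at m/z 199.3 beside [M+H]⁺ at 158.2. Unlike the small PCR peak, the companion can be nearly everything. More nebulizing gas and faster LC flow both favour it, so tuning for total signal and then monitoring 158.2 could cost you your lowest samples.

Since the adduct still represents your drug, you can calibrate it instead of subtracting or preventing it. Begin with full scans through the column, because flow injection flatters [M+H]⁺. Use 0.1 mL/min, nebulizing gas at 1.5 L/min, drying gas at 18 L/min and a 280 °C desolvation line. If the adduct dominates despite this drying, as we expect, quantify with 199.3 → 95.1 and confirm with 199.3 → 123.2. Lock the settings, take area ratios to the labelled standard's adduct, and verify accuracy within ±20% at 10 ng/mL in your own matrix.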